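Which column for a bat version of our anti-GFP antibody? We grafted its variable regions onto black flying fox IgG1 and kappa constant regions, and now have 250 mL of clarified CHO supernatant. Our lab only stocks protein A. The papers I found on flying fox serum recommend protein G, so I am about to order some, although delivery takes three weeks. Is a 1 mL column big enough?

Try your protein A before ordering anything. Recombinant black flying fox IgG1 can be purified as functional antibody on either resin. Those papers describe serum, which may contain several subclasses with different preferences, whereas your cells make only one. That explanation is plausible but untested. In any case, choose by your construct's subclass, or by its Fc contact residues if that subclass has never been tried.

Load the supernatant and wash with 25 mM Tris, 25 mM NaCl, pH 7.4. Elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, then neutralise promptly and exchange into PBS. This is also a little gentler than the pH 2.7 that protein G typically needs.

As for size, equal capacity on the two resins has not been established, so stay well below the rated figure and save the flow-through. Compare load, flow-through and eluate by following the heavy chain near 50 kDa, because surplus free light chain can look like lost product. Place your order only if substantial intact antibody passes through a column that is not overloaded.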